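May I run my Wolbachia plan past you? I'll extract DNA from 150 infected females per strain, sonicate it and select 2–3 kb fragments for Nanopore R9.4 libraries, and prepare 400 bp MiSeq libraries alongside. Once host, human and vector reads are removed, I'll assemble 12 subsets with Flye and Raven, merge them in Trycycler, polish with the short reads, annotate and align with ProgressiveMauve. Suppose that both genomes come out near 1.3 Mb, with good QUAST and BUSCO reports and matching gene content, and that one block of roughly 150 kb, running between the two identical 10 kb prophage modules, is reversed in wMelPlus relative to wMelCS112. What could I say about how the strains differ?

An assembly establishes a block's orientation through reads that connect unique sequence inside it to unique sequence outside. Here, each connection crosses an identical 10 kb module. Nanopore reads cannot exceed their 2–3 kb source fragments, and the MiSeq inserts are shorter still, so essentially no molecule spans either repeat.

If the modules face in opposite directions, as an inversion between them would require, both orientations of the block yield the same set of short fragments. Even if the strains were perfectly collinear, the assemblers would have to break the contig or choose a path arbitrarily, and could choose differently for each strain. A reversal ending exactly at these modules is just what that error would produce. Real inversions also arise at such repeats, so the location cannot distinguish the two explanations.

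The planned checks do not help. Every Trycycler subset lacks the same information, polishing corrects local bases, and genome size, BUSCO scores and read mapping would look equally good either way.

The supportable statement is that the strains have similar genome sizes and matching gene content, with the orientation of the 150 kb block unresolved. Small variants in unique sequence can still be reported, but an inversion cannot. The best fix is to omit sonication and short-fragment selection, extract high-molecular-weight DNA, and obtain reads of roughly 15–20 kb or more spanning each module with both flanks. Alternatively, long-range PCR from unique flanks could test both arrangements in both strains, with care over template switching within the repeat.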